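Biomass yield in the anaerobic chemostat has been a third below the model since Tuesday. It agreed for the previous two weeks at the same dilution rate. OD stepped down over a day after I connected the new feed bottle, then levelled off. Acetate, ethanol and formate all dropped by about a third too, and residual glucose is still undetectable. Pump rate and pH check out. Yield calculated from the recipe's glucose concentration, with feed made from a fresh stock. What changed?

Most likely the new feed contains about a third less glucose than the recipe says. Biomass and products fell together while glucose stayed exhausted, so the true yield is probably unchanged. Another nutrient becoming limiting would leave residual glucose.

Assay glucose in the connected bottle, the fresh stock and any old feed, then recalculate yield from the measured value. If the stock is low, suspect weighing or make-up volume (using monohydrate explains only 9%). If only the feed is low, suspect the volume added or poor mixing, since dense stock can sit at the bottom.

Replace the feed and allow five volume changes before sampling. If its glucose is correct, sample at the vessel inlet for contamination consuming glucose in the line, and replace the tubing if it reads low.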